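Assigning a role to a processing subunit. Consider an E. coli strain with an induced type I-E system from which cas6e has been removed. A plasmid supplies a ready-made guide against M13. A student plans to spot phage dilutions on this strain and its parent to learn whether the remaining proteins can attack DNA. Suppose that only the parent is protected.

This outcome does not establish inactivity. Such a strain can lack all plaque protection yet reduce target-plasmid transformation about tenfold. The student should induce both strains, make them competent, and separately electroporate 10 ng of empty vector, a protospacer-plus-PAM target and a single-mutation escape version, all compatible with the guide plasmid. Colonies per microgram are compared within each strain over at least three repeats, with the parent expected to drop roughly 100-fold. If the mutant yields fewer colonies with the target alone, the student should conclude that the remaining proteins still interfere.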